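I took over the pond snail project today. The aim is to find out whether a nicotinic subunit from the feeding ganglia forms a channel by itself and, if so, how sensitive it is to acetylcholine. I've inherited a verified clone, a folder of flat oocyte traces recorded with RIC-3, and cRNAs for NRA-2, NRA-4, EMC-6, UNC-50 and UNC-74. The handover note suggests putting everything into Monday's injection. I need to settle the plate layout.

If I inject everything and see nothing, I won't be able to eliminate a single candidate. Helpers that work individually can wipe out the current in company. Each therefore gets its own group on top of RIC-3, including NRA-2 and NRA-4, however natural a pair they seem.

That makes five groups: receptor with RIC-3, the same plus NRA-2, the same plus NRA-4, the same plus EMC-6, and a related receptor that I know works. The UNC proteins can wait. I'd keep them with RIC-3 for a heteromeric levamisole receptor, but I have no established recipe to preserve here.

I'll inject 50 nL containing 12.5 ng of each cRNA, into enough cells for 12 to 15 recordings per group at 100 µM acetylcholine. I should look for scattered responses in the tens of nanoamperes. A weak receptor can double its current between days two and three, so I'll only compare recordings made on the same day, and I won't stop before Thursday.

Whatever wins must win again in a new batch. After that I'll try one extra protein at a time, and it stays only if the current improves on the winner's. If all the singles are blank, pairs come next. Padding the mixes to equal total RNA with an unrelated transcript will help me tell interference from overload.

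If the signal is still too small for a curve, I'll graft in the large intracellular loop from a relative that expresses well and redo the screen. I'd also build the reverse swap and compare it with that relative, because the loop could move the EC50 and Hill slope by a factor of about two. I'd report those values as approximate.

The basis for all this is a little nematode work. A snail may prefer different helpers, so I won't skip the repeat batch.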